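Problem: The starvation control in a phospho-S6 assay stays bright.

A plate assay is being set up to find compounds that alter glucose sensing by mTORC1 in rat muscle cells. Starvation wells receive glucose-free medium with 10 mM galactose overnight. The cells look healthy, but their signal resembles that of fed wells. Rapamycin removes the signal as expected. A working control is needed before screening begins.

**Likely cause:** Galactose can permit enough mitochondrial ATP production to prevent AMPK from switching mTORC1 off. This occurs in activated mouse dendritic cells, even as HIF1α disappears, but needs confirming in muscle cells.

**Remedy:** Omit the galactose. Rinse the wells and apply a glucose series from 10 mM to zero, including several points at or below 2 mM, using dialysed serum. Choose a concentration that reduces pS6 while preserving viability.

**Confirmation:** Measure pACC in parallel. An increase in low glucose, with none in galactose, indicates that the original control never imposed energy stress.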